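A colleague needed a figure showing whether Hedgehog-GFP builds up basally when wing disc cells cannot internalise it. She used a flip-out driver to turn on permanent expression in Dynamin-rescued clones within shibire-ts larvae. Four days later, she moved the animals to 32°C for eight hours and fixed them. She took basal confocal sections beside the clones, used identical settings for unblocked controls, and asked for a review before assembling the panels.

First compare when expression began with when uptake stopped. If the two coincide, Hedgehog forms apically biased puncta without accumulating on basal membranes, and basal sections miss much of it. Here the clones had a four-day head start, so the block acted on tissue already supplied with protein. Basal accumulation is expected with that history, and her sections suit her question.

She should assemble the panels as planned, matching depth and display range between conditions, and give the durations of both expression and block in the legend.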